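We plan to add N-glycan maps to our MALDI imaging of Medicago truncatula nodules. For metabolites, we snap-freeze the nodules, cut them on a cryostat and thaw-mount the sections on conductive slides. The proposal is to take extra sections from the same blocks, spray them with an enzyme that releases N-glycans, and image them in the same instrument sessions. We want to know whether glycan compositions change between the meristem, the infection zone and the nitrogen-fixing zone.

The usual way to extend a metabolite workflow is to spray PNGase F onto spare cryosections, but this risks spending both nodules and instrument time on empty images. Fresh-frozen soybean nodules give no identifiable N-glycans, whereas formalin-fixed, paraffin-embedded (FFPE) ones give dozens. Glycoproteins may be lost in the washes when they are not crosslinked, or dehydration may put their glycans out of the enzyme's reach. Laboratories differ in what they get from frozen tissue, and Medicago need not follow soybean, so the plan includes a pilot.

**Allocation.** We will divide each plant's nodules between metabolite and glycan imaging before cutting any. Those for glycans can be snap-frozen at harvest, provided that they are then fixed.

**Preparation.**

1. Fix whole nodules in 10% formalin for 24 hours.
2. Rinse, dehydrate, clear and embed them in paraffin at 60°C.
3. Mount 7 µm longitudinal sections on conductive slides, then dewax and rehydrate them.
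4. Retrieve antigens by steaming for 30 minutes in citraconic buffer near pH 3.
5. Move the slides straight to a desiccator, omitting the customary exchange into water.
6. Spray PNGase H+ (variant Dj) at 105 U/mL and 25 µL/min for 15 passes.
7. Incubate for two hours at 37°C in a humid chamber, apply matrix and image.

Together, direct drying and PNGase H+ yield more compositions than the standard PNGase F procedure, with about double the number of core-fucosylated ones. The enzyme works best near pH 2.6, and omitting the water probably helps the section stay acidic.

**Pilot.** We will treat matched frozen and FFPE sections with one batch of PNGase H+ and compare how many glycans appear on the tissue and where. An extra FFPE slide will receive the water exchange, to test whether that step makes a difference for us.

**Decision.** We will compare the three zones in FFPE nodules, and share frozen blocks with the metabolite work only if cryosections do equally well in the pilot.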